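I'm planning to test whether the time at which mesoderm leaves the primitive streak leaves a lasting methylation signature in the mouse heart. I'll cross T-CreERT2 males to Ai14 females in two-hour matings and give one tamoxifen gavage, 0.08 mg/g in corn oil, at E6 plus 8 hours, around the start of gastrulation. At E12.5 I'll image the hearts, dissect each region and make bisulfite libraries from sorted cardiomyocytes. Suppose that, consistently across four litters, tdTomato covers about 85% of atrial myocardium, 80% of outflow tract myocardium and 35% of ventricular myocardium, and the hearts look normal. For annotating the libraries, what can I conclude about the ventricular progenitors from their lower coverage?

A cell turns red if enough CreERT2 reaches its nucleus while it, or an ancestor, carries the protein. Coverage therefore depends on how strongly and how long T was expressed while active drug was present. Gavaged tamoxifen takes hours to be absorbed and converted, then lingers for a day or more, so your dose opens a broad window with a slow start.

Variation in embryo stage could shift that window, but two-hour matings and agreement across four litters make it an unlikely explanation for so large a gap. Selective killing of ventricular cells seems unlikely with normal hearts, and Ai14 expresses well in ventricular muscle. Faster ventricular growth would not dilute the label either, since red and unlabelled cells both pass on their state.

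The tempting reading is that most ventricular progenitors had already left the streak. Early departure is plausible, particularly for the left ventricle, and would shorten their exposure. But you dosed around the start of gastrulation, so many could still have been there as drug levels rose. Progenitors of different regions also occupy different parts of the streak and need not express T equally. A population making less CreERT2 could reach 35% while leaving alongside one that reaches 85%.

That matters for the libraries because an unlabelled ventricular cell might have left early, or might have left later without recombining. Comparing chambers does not rescue the timing interpretation, since atrial and ventricular cells have also spent days following different programmes that can alter methylation.

I would conclude only that ventricular progenitors recombined less often under this regimen, and annotate the libraries by region, tdTomato status and dosing time, leaving exit time unassigned. Before sequencing, run one cohort dosed about a day later, looking for regions that lose label while others retain it, as independent support for an order. I am confident that the present coverage alone cannot date these cells' departure.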